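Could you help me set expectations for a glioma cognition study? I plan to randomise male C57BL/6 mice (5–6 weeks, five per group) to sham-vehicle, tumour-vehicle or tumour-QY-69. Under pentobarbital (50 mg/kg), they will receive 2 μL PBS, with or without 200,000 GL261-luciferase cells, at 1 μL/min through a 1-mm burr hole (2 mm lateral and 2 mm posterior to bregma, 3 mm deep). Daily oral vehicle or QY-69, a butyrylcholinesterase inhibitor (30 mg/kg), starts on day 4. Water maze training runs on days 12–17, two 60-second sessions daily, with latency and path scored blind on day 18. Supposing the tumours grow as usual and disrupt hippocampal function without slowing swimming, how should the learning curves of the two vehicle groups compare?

The water maze measures how well a mouse learns to locate a hidden platform from cues around the room, which depends heavily on the hippocampus. Early improvement partly reflects learning to leave the wall and climb onto the platform, while later improvement depends more on remembering its position. When swimming speed is unchanged, latency and path length should tell the same story.

Your needle passes through or very near the dorsal hippocampus, so it is reasonable to ask whether the surgery itself could produce the deficit. To do that, it would have to affect the groups differently, or impair both so badly that neither could learn. Your shams receive the same pentobarbital, burr hole, needle track and 2 μL injection, followed by the same daily vehicle dosing. The injury is also small and on one side, with twelve days for recovery. Any remaining effect should be slight and shared, so it would not explain a gap between the groups.

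The tumour-vehicle mice should therefore have the shallower learning curve. Both groups will probably start close together on day 12, with long searches and many trials approaching the 60-second limit, because neither knows where the platform is. Sham-vehicle mice should then find it progressively sooner and by more direct routes, reaching perhaps 15–30 seconds by the end of training, as a rough estimate that depends on your pool and cues. Tumour-vehicle mice may improve somewhat as they learn the procedure, but should fall further behind over the later days as the shams learn the location and the tumours enlarge.

With five mice per group, the daily means will be uneven, and the overall trend will be more informative than any single session. On day 18, expect longer latencies and longer paths in the tumour-vehicle group, a difference you can reasonably attribute to the tumour.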